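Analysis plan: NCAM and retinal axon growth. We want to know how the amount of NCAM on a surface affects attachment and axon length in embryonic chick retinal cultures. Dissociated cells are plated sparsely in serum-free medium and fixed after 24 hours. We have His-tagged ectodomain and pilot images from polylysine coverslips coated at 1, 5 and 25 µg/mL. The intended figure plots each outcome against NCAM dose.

The pilot images will not be used to estimate density dependence. Even in these cultures, glass can support enough growth to hide NCAM's contribution, apparently through proteins the cells shed. Omitting polylysine would leave that background in place.

Dose will instead be set by hexagonal arrays of roughly 5 nm gold dots, spaced 30, 55, 70, 85 and 140 nm apart and verified by electron microscopy. Crucially, the intervening glass will be passivated with polyethylene glycol (PEG) silane. Dots will receive thiol-nitrilotriacetic acid, nickel, and then NCAM tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Five 15-minute washes will precede plating.

A batch qualifies only if PEG-only glass stays essentially empty and both staining and cells stop at the pattern's edge. Laminin will be the positive control. Because background effects vary between laboratories, we will measure ours on bare glass.

Attachment and length will be plotted separately against molecules per µm², calculated as 1.155 × 10⁶/d² for spacing d in nanometers, assuming one molecule per dot. Thresholds or dips will prompt intermediate spacings.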